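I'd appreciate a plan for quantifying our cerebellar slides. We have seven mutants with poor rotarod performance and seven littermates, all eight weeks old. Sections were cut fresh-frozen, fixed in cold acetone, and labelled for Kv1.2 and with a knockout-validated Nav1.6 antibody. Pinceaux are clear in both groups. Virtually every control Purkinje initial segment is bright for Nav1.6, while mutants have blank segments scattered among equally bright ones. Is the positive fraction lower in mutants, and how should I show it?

Your sections never met paraformaldehyde, and your antibody lights up virtually every control segment. Apparent Nav1.6 deficits need restaining with glyoxal and a better antibody when paraformaldehyde may have masked the epitope or the signal is weak, since either can undercount one genotype more than the other. Acetone does not cross-link proteins, and your signal is strong in both groups. Go ahead with an ordinary count on the slides you have.

1. Have a colleague code the slides. Choose the same lobules and comparable section levels for every mouse.
2. Select fields using only the Kv1.2 channel, and collect stacks with identical settings throughout.
3. Mark each Purkinje initial segment by its surrounding pinceau. You already know that this landmark is present in both groups, and it spares you sorting through ankyrin-G signal in the granule layer. Exclude folds, tears and pinceaux cut off at the section surface before viewing Nav1.6.
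4. Set one rule for a positive segment, such as a continuous line of Nav1.6 signal above local background within the pinceau. Apply it to every marked segment, aiming for similar numbers in each mouse.
5. For each animal, compute 100 × Nav1.6-positive segments / marked segments.
6. Decode the slides and plot all fourteen values. Compare genotypes using animals as the replicates, for example with a permutation test, and give the difference with a confidence interval. Pooling segments across mice would overstate your precision.
7. If the counts bear out your impression, report that a smaller fraction of mutant Purkinje initial segments is Nav1.6-positive. Include an image with blank and bright neighbours in the same field.

Keep the conclusion to that fraction. It does not measure how much channel the positive segments hold or whether it works at the surface. If you want to claim reduced sodium current, record from the cells.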